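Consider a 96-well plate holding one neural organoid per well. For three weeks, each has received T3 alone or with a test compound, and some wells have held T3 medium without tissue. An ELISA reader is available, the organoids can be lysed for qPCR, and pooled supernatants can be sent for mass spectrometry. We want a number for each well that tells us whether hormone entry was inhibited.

Start by measuring the T3 left in each well by ELISA. If, 48 hours after complete replacement, tissue-free wells contain B and an organoid well contains C, the tissue removed the fraction 1 − C/B.

Removal involves entry followed by deiodination, so blocking either shrinks this fraction, given equally healthy tissue. Deiodination also converts 3,3′-T2 into 3′-T1. In pooled medium, T2 / (T2 + T1) should therefore climb with enzyme inhibition and hold steady with restricted entry.

Lysates support no such inference, because prolonged silychristin, like deiodinase inhibition, can push T3-responsive transcripts above T3-only levels.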